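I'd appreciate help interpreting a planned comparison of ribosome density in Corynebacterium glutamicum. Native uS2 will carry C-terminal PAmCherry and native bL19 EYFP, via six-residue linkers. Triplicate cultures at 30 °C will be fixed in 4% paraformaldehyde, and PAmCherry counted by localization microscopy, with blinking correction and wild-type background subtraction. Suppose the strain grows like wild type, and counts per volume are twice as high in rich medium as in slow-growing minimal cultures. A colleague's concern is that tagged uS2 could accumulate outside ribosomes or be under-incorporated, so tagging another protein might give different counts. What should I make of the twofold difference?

Let's write the count as ribosome density multiplied by tagged uS2 per ribosome and by the fraction we detect. We are taking a ratio in one strain, so any factor that stays constant between media drops out. A different tagged protein could give different absolute counts and still give the same twofold change.

What would our colleague's mechanism need to do? If ribosome density were really unchanged and free uS2 were negligible in minimal medium, half of all uS2 in rich medium would have to sit outside ribosomes. That is a very large pool. The fusion is expressed from its native locus, bacteria coordinate ribosomal protein production with rRNA supply, and free pools are usually small. A shift of several percent would barely move our ratio.

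Under-incorporation has a similar difficulty. There is no untagged gene supplying a competitor, and uS2 is needed for normal translation. If half the small subunits lacked it in one medium, we would hardly expect wild-type growth. Also, a ribosome that lacks uS2 only distorts our ratio if that fraction changes with the medium.

One factor that needn't cancel is PAmCherry maturation. Faster-growing cells contain younger protein, so a larger share may still be dark when we fix them. With well-aerated cultures, that would modestly reduce the rich-medium count. It would tend to shrink the difference we see, so it doesn't explain it.

We should therefore read the result as roughly twice the ribosome density in rich medium, perhaps slightly understated, which fits the usual rise in ribosome content with growth rate. This describes total ribosomes, including inactive ones. The bL19–EYFP signal per volume offers a convenient cross-check from the other subunit, but we don't need to build another tagged strain before drawing that conclusion.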